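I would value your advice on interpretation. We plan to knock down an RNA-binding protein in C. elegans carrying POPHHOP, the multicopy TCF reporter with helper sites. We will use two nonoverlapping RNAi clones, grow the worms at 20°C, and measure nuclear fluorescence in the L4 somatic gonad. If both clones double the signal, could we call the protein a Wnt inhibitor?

Your claim would rest on a manufactured target responding as endogenous genes do. When a pathway works by adjusting a transcription factor's nuclear concentration, a construct with many copies of its site may react to the concentration itself. Opposite changes in signaling could then look alike.

The related reporter POPTOP can behave this way in your tissue. It can rise along with nuclear POP-1, and removing the activator LIT-1 can lift it two- to threefold. Its lack of helper sites is one untested explanation, but yours isn't necessarily exempt. POPHHOP also brightens, though less, after cacn-1 knockdown, which raises nuclear POP-1 while apparently weakening signaling. I would suspect that your "inhibitor" could be helping the pathway.

A doubling would thus establish only that knockdown raises the reporter. The POPTOP evidence is itself mixed between labs, so test POPHHOP in a temperature-sensitive lit-1 mutant, shifted for the final day, and see which way it goes.

Before naming a role, examine tagged POP-1 in gonadal nuclei, using a separate strain, and count seam cells in the progeny of treated mothers. If nuclear POP-1 rises and counts drop below 16 per side, your protein probably restrains POP-1 and may promote signaling. If neither measurement is informative, report the brightening and leave the role open.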